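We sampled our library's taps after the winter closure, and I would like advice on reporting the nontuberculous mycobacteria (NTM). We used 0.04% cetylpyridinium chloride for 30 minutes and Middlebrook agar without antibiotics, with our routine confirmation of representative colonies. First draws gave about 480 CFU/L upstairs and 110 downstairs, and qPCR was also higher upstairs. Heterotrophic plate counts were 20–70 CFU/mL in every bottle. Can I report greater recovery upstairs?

The usual approach is to compare colony counts directly, which misleads when background bacteria are so plentiful that survivors of the pretreatment take over the plates. That is a concern in stagnant water carrying thousands of heterotrophs per mL. Your bottles held 70 at most, even after the closure, so that cause is absent and most colonies should be NTM.

Go ahead with your comparison. Report CFU/L for each floor with the variation among taps, your routine confirmations and the heterotrophic counts, and state that recovery was greater upstairs.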